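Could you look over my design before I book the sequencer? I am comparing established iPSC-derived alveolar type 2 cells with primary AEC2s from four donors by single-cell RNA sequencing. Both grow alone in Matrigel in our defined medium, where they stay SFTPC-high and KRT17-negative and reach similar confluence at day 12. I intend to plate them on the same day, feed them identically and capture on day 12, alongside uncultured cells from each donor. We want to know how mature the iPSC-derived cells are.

Go ahead with identical conditions. Matching causes trouble when primary cells need MRC5 fibroblasts, as they do in CK+DCI, and the iPSC-derived cells are given those feeders too. They then lose SFTPC, and some become KRT17-positive transitional cells. Your two populations keep their identity in one medium without fibroblasts, so that cause is absent. They also reach confluence together, leaving nothing to gain from separate start dates.

Plate them in parallel, use the same medium and Matrigel lots, and harvest on day 12. Isolate the uncultured AEC2s that morning, since they will show how much maturity the donor cells lose in culture. Sort live cells without selecting on an SFTPC reporter, so that each culture is fully represented.

After routine quality control, confirm type 2 identity in the clusters and calculate Pearson correlations between samples using around 3,000 variable genes. Compare maturation scores among cells in the same cell cycle phase, because dividing cells look less mature. Show each donor separately so that readers can judge the gap against normal variation.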